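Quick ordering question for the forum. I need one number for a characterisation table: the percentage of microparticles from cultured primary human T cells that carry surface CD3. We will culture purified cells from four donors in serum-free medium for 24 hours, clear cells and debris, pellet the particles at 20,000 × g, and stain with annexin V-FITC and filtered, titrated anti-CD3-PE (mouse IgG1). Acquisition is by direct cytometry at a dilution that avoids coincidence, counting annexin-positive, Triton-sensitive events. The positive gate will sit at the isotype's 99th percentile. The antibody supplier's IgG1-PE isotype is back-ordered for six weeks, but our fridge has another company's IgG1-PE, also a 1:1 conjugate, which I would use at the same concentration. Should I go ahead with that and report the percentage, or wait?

The substitute matches in subclass, fluorophore, labelling ratio and concentration, which would be ample for bright CD3 on whole cells. I need to see whether that carries over to microparticles.

Purified cells in serum-free medium leave little room for foreign vesicles. Pelleting and annexin gating select a subset of particles, but that just defines my denominator. Dilution handles coincidence. Antibody aggregates could masquerade as particles, but filtration and the requirement for annexin binding and Triton sensitivity largely exclude them.

Once added, the antibody can bind CD3, stay free and raise the baseline, or stick nonspecifically to real vesicles. That last signal is annexin-positive and Triton-sensitive, so it passes my checks. Its size depends on the clone and the preparation, which a matching PE ratio does not equalise. A microparticle probably carries few CD3 molecules, so I expect positives to overlap the background. A slightly stickier or cleaner isotype could then move the 99th percentile through a crowded part of the distribution and change my percentage substantially. Four donors would not expose this, since all would share the same bias.

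Would waiting fix it? The original supplier's isotype is also a different antibody from the anti-CD3, with no guarantee of the same nonspecific binding. Six weeks would buy me another unverified threshold. I can't say the fridge reagent will be wrong, but my only result depends directly on that gate, so I want the background of the anti-CD3 conjugate itself.

I'm fairly confident that I should go ahead now, without reporting a percentage based on the isotype alone. I'll prepare particles identically from CD3-negative cells, ideally a CD3-deficient T cell line, stain them with the same anti-CD3-PE, and use their gate if it disagrees with the isotype's. I'll report the result as the percentage of annexin-positive particles with detectable CD3, with the gating control stated beside it.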